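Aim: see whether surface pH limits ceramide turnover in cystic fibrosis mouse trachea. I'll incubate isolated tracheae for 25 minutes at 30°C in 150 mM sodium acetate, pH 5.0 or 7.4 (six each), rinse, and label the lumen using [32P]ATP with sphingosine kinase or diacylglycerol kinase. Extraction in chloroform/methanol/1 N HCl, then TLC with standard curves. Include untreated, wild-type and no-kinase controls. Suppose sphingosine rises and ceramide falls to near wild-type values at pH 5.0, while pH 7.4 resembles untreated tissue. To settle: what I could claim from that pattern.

Ceramide falling while sphingosine rises is the substrate and product pattern expected from ceramide hydrolysis. Acid ceramidase works best around pH 4.5 to 5, so the direction fits an enzyme that is present but held back by pH.

Could the buffer itself have cleaved the ceramide? That would require breaking a very stable amide bond, which normally takes strong acid or base and hours of heating. Acetate at pH 5.0 provides only 10 μM hydrogen ions, and 25 minutes at 30°C will give negligible hydrolysis. The extraction is far more acidic and is shared by every group, so it cannot explain the difference either. Conversion on this scale needs an enzyme.

The pH 7.4 group resembling untreated tissue shows that incubation and rinsing alone do not shift the lipids. Rinsing before labelling lets the kinases work under the same conditions in both groups, the no-kinase controls establish background, and wild-type tissue sets the scale of the correction. Naming the enzyme responsible would take an acid ceramidase inhibitor or genetic depletion.

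If the differences are clear across the six tracheae per group, I can claim that brief acidification is enough to restore luminal sphingosine and ceramide to near wild-type levels in isolated cystic fibrosis trachea. This supports pH limiting enzymatic ceramide turnover in this tissue, with acid ceramidase the likely mediator.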